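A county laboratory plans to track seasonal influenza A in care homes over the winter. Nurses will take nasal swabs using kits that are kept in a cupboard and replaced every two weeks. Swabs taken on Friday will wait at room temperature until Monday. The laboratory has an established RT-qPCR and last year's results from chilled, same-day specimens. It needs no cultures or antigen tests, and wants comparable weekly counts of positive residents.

Question 1. What should the tubes contain, and why is treatment on Monday too late?

Answer. They should be issued with proteinase K already inside, using 20 µL of 20 mg/mL stock brought to 1 mL with nuclease-free water. Otherwise, nasal RNases have all weekend to destroy RNA. Cupboard storage is workable because the enzyme retains activity in water over the two weeks.

Question 2. How should a returned tube be handled?

Answer. Within three days of collection, incubate it at 37°C for 30 minutes and 75°C for 30 more, then purify the RNA. Nothing needs adding beforehand, so the lid stays on during heating. Assume it remains infectious until inactivation has been validated.

Question 3. What must be established before comparing winters?

Answer. Preservation must be shown for influenza, since the little evidence available concerns SARS-CoV-2. Follow strong and weak virus spikes in nasal fluid over three days, in new and stored tubes at the warmest expected temperature, against a stabilizer reference. A climbing Cq signals loss. Then compare paired resident swabs with last year's chilled procedure.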